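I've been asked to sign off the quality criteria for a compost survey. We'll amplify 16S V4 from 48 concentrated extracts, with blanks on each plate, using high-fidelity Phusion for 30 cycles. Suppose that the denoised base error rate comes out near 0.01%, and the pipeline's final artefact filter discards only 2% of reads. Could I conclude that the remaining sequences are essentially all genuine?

Reagent contamination comes to mind first, but the extracts are rich in DNA and the blanks will monitor it.

What bothers me is that I'd be certifying the whole product from one sort of defect, plus a count of what an inspector happened to catch. A second sort can vary independently, and an insensitive inspector reports reassuringly little.

My second defect is the chimera, made when an incomplete product primes on a related gene. Every base can be copied correctly and the sequence still belong to no organism. Phusion may give about 8% such reads, against about 1% for AccuPrime with twice the base errors, though that expectation is thinly supported and compost may differ. A 2% discard could therefore hide plenty, and I'd be approving false diversity.

I can't sign on those numbers. Denoising brings base errors low with any of these enzymes, and fidelity doesn't forecast chimeras. I'll request a mock community amplified with Phusion and AccuPrime at 25 and 30 cycles. I'll generate all two-parent hybrids of its references, flag reads at least three bases closer to a hybrid than to any reference, and see what fraction our filter catches. We'll pick the enzyme on flagged reads, denoised errors and usable yield.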